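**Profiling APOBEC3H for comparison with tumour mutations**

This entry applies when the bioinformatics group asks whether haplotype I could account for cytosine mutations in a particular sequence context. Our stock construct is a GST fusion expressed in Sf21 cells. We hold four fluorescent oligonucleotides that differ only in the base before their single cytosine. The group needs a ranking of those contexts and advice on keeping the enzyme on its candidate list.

1. **Leave the fusion on the glutathione beads.** Elution can abolish its detectable activity, and four blank lanes could wrongly remove a real candidate.
2. **Wash and assay on the day of capture.** Resin-bound enzyme also deteriorates at 4°C.
3. **Give each substrate 18 µL of 50% slurry.** Remix and use a wide-bore tip, because unequal bead delivery mimics a preference.
4. **Add 2 µL of 1 µM oligonucleotide and mix for two hours at 37°C.** Settled beads contact the DNA poorly.
5. **Treat the supernatants with uracil DNA glycosylase, then alkali.** This makes deaminated strands run shorter on a denaturing gel.
6. **Rank contexts by product/(product + remaining substrate).** Subtract background first, and require blank E56A and glycosylase-free controls to exclude contaminating activities.
7. **Report the order as approximate.** Bead reactions support broad preferences but give poor kinetic constants.
8. **Never reject the candidate because an eluate failed.** The loss rests on limited observation, so check any such eluate against an equal amount of freshly bound protein from the same preparation.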